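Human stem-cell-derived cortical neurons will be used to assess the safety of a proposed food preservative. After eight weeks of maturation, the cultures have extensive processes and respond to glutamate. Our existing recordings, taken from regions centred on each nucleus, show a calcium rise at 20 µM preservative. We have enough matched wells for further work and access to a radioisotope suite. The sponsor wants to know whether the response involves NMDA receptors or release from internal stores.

**Rationale.** Regions around nuclei sample the store-rich soma. Its response may be eliminated by store blockers and untouched by MK-801 while substantial calcium enters through NMDA receptors elsewhere. Our priorities are therefore to measure beyond the soma and to assay entry independently.

**Treatments.** Vehicle and 7, 20 and 60 µM preservative will each be tested without blocker, with 0.5 µM MK-801, with 200 µM ryanodine plus 2.5 µM bastadin 12, and with both treatments. Ryanodine alone fails against some releasers. We will verify that MK-801 suppresses a glutamate response.

**Regions.** Fields and focal planes will include processes. Fixed rules applied to baseline images will define somata, neurites and all cellular area. Neurites need their own mask because bright somata can dominate an average. Each mask must register a response to NMDA.

**Fluorescence.** After background subtraction, we will calculate (F − F₀)/F₀ using each mask's baseline as F₀. Readings will be taken near one and five minutes, as block may be clearer on the plateau.

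**Entry.** Parallel wells will receive ⁴⁵Ca together with the preservative for ten minutes. They will be washed with ice-cold calcium-free buffer containing 2 mM EGTA, lysed and counted.

**Calculation.** Within each assay, fractional block = 1 − (preservative with blocker − blocker alone)/(preservative − vehicle). Matched controls matter because MK-801 can cut resting uptake by about half, and store blockers can raise it. Fluorescence and counts measure different quantities and will not be merged into percentages by source.

**Interpretation.** MK-801-sensitive evoked uptake will indicate NMDA receptor involvement, possibly indirect, even with negative somatic results. Persistence under store blockade will suggest that entry does not require release. If only somatic data prove usable, involvement elsewhere will be reported as unresolved.

**Limits.** Evidence for this discrepancy is narrow, and its dendritic origin is inferred. Comparing neurite signals with uptake will test that explanation in these human cells.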